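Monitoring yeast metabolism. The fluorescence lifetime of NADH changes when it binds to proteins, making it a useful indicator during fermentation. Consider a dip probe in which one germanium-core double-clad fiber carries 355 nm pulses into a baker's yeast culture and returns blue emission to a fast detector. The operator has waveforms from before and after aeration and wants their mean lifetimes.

Such waveforms begin with fluorescence from the fiber itself. When excitation enters the cladding, this arises mainly at the launch end, while culture emission arrives a round trip later. Filters pass both, and averaging them together understates the lifetime.

Use about 1.6 m of fiber to put them 16 ns apart. Keep only the second pulse, including its whole rise and five to seven lifetimes. Remove the baseline, take the centroid and subtract the dye-calibrated instrument delay. Experience is limited, so verify that saline gives a flat trace over this interval.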